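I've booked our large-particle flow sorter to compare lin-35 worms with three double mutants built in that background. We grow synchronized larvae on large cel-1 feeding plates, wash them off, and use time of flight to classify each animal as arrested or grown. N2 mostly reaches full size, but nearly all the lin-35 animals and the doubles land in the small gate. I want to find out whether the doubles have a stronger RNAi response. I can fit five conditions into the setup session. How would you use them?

Use all five on lin-35, with food between half and full strength. Bring the cel-1 and empty-vector cultures to the same optical density. Make 10 mL of each seeding mix, containing 10, 8.5, 7.5, 6.7 or 5 mL of cel-1 culture and vector for the remainder.

It is tempting to cover a tenfold range, but arrest probably depends on crossing a knockdown threshold that this clone only just reaches. At two parts cel-1 to one part vector, your small gate may already be nearly empty. Much weaker food could let the doubles grow too, and counting thousands of animals won't recover a difference that the dose has removed.

Carry forward the most concentrated mix that leaves about 5–20% arrested. The 2:1 mix is my first guess, though the basis is narrow and your setup run should overrule it. If the signal plunges between two mixes, try the weaker on the doubles.

For the main session, seed everything together and include both single parents of each double. Grow at 20°C, and check the gates against each strain fed vector alone.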